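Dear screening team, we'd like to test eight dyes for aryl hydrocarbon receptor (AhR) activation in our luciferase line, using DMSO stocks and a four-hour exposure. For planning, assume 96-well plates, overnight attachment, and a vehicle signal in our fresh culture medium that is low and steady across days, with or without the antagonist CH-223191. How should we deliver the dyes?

Dear colleagues, whenever cells sit in a complex fluid, we ask whether it already provides the stimulus being tested, because an activated control hides responses. With AhR reporters, even dark-stored DMEM can give hundreds of times the signal of saline, and fetal bovine serum lowers that inconsistently. Short exposures then belong in buffered saline or pure adult human serum, which may rank agonists differently.

That problem requires the medium to be driving the receptor. Your baseline is low, stable and unmoved by blocking AhR, which is just what a suitable fluid should give.

Dilute the dyes straight into your usual medium, with 0.1% DMSO in every well. Run a non-toxic dilution series in triplicate beside vehicle and a known agonist, and report fold induction over vehicle in that medium.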